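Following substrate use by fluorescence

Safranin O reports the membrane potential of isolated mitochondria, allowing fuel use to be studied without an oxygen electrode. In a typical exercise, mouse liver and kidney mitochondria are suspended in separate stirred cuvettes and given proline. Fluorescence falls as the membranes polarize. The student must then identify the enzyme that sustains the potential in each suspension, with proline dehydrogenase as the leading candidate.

The answer depends chiefly on which inhibitor is chosen. S-5-oxo looks attractive as a second-generation compound, but its action varies by organ. A 10 mM dose restrains proline-fuelled respiration in liver while leaving kidney respiration practically untouched. A kidney potential that persists after this treatment therefore cannot exclude proline dehydrogenase. Tetrahydro-2-furoic acid (THFA) acts on both organs and should be used first.

Energize the mitochondria with 5 mM proline as the sole substrate. Compare vehicle with 2, 5 and 10 mM THFA, never varying proline, which competes with the inhibitor. In fresh cuvettes, establish that the potential is retained with rotenone and atpenin A5, which block complexes I and II, but lost with the complex III inhibitor myxothiazol. This pattern, together with THFA sensitivity, identifies proline dehydrogenase even when S-5-oxo is ineffective.

The organ difference has a narrow evidence base, and fluorescence may pick up weak inhibition that oxygen measurements miss. Examine it by testing both compounds side by side, using liver to confirm that the S-5-oxo stock works.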